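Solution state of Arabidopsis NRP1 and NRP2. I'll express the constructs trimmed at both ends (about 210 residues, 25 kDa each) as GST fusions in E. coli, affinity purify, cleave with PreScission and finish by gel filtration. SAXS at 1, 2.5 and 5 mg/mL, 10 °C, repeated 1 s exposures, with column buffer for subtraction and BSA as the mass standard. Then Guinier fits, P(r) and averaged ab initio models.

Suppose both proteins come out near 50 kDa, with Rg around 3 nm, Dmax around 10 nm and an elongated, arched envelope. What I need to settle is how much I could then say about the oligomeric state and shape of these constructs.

Your mass is twice that of one chain, so the question is whether any step could mimic a dimer. Cleavage releases GST, itself a dimer of about 52 kDa, which could accompany your protein through gel filtration. However, glutathione resin removes it and the tagged protease, and GST is too compact to give a 10 nm arch. It would have to dominate the sample to mislead you.

Concentration, chilling and irradiation could also cause aggregation. To double a monomer's apparent mass, though, it would have to be substantial, and should show as curved Guinier plots, a trailing P(r), or size increasing with concentration or exposure. Your series tests for these, and both proteins accidentally landing at twice their chain mass is improbable. Column buffer is the appropriate blank, and BSA calibration errors of roughly 10 to 20% cannot turn 25 kDa into 50.

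With consistent curves across the series, you can say that both trimmed constructs are predominantly elongated dimers under these conditions, with arched envelopes consistent with the NAP1 family's headphone-like fold. That is a low-resolution description, which leaves the atomic interface and the arrangement of the missing termini undetermined.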